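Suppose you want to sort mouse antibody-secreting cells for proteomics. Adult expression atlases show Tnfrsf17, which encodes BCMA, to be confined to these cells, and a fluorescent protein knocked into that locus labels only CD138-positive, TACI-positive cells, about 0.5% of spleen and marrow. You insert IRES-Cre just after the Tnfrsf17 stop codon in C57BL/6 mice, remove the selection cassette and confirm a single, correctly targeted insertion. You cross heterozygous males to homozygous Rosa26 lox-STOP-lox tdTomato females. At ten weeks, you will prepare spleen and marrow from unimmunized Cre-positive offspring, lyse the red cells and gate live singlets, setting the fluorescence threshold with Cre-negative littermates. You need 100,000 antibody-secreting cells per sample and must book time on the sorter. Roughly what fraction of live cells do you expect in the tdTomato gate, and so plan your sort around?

The fluorescent knock-in marks cells that express Tnfrsf17 now, whereas my cross marks every cell that has ever made enough Cre, along with all its descendants. I can carry the 0.5% figure over only if the locus stays quiet in the ancestors of all other spleen and marrow cells.

Several sources of stray signal look small. A single targeted insertion with the cassette removed makes misregulation by the construct unlikely. Cre comes from the father and the reporter from the mother, so the reporter cannot recombine in his germline, and the egg carries no maternal Cre. Cre-negative littermates account for autofluorescence and reporter leak, although they cannot reveal unwanted Cre activity.

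Was the locus silent throughout development? Neither adult atlases nor a fluorescent protein examined in spleen and marrow can tell me. Genes restricted in adults can be transcribed briefly in embryos, and this sensitive reporter needs little Cre to switch permanently. A pulse in the early embryo or the founders of the blood system could label most of my sample, while leaving both adult observations exactly as described.

Even modest early recombination would spoil the sort, because my target is so rare. If just 5% of blood stem cells were labelled, other red fluorescent cells would outnumber antibody-secreting cells about ten to one. I would collect 100,000 events quickly and obtain a proteome heavily contaminated by ordinary leukocytes. The real target would still be 0.5%, requiring 20 million live cells, or 40 million at half recovery. At 10,000 cells per second, that takes a little over an hour.

I will therefore plan for a tdTomato gate far above 0.5%, potentially containing most live cells. That is an uncertain working assumption, since I have no developmental data and the line could prove clean. Before booking, I will examine blood from a few Cre-positive offspring, where a specific line should label almost nothing. I will allow about ninety minutes per sample and identify the cells to collect by CD138 and TACI staining.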